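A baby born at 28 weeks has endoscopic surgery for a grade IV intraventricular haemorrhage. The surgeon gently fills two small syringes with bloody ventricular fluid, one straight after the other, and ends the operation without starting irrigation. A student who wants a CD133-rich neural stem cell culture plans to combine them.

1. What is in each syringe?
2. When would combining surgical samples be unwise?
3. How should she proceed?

1. No irrigant ever entered the ventricle, so both syringes contain undiluted haemorrhagic cerebrospinal fluid. Together they amount to one initial draw.

2. Combining is unwise when one sample was collected after flushing began. Such fluid yields cultures with under half the CD133-positive share, so it would probably reduce purity and belongs in a separate flask. Neither of her samples is of that kind.

3. She should combine them as planned, spin at 370 × g for 10 minutes and plate the pellet as a single culture.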